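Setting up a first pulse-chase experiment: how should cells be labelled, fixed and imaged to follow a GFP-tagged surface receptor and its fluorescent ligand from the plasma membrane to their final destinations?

Bind the ligand cold, chase warm and fix a time course. Use an antibody to follow the receptor too, because GFP is quenched by acid and eventually degraded in lysosomes.

1. Seed on #1.5 coverslips to reach 60 to 70% confluence, and serum-starve for an hour.
2. Label for 30 to 60 minutes on ice with ligand at a few times its Kd in HEPES medium with 0.2% BSA. Choose a fixable, pH-insensitive label such as Alexa Fluor 647.
3. Wash cold three times, then chase at 37°C for 0, 5, 15, 30, 60, 120 and 240 minutes.
4. Fix in 4% formaldehyde for 15 minutes, then block and stain in neutral PBS with 1% BSA and 0.05% saponin. Give even unstained coverslips 20 minutes in this buffer, since lysosomal GFP can stay dark after fixation and PBS alone, possibly from residual acidity. This won't restore denatured or digested GFP.
5. Stain with anti-GFP in green, plus EEA1 (early endosomes), Rab11 (recycling) or LAMP1 (late endosomes and lysosomes) in red.
6. Collect sequential confocal stacks at 63x with constant settings, measuring overlap in about 30 cells per condition across three experiments.

Include single-colour controls, 100-fold excess unlabelled ligand, and a chase with 100 µM leupeptin to preserve lysosomal receptor. Dye can outlast both proteins, so ligand-only spots don't prove they separated.

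If internal GFP obscures the surface pool, pulse with a labelled, non-blocking antibody against the receptor's extracellular domain.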